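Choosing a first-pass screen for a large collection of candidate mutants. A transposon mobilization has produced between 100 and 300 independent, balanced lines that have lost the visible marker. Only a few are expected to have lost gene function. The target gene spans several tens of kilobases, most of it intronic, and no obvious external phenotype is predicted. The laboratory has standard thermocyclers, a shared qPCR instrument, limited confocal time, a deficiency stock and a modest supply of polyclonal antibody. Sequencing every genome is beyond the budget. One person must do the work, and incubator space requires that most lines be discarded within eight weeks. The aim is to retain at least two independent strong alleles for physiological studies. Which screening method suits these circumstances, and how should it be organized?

Screen for protein loss first, if the antibody is specific and stretches to small-volume staining. PCR misses tiny or distant lesions that can abolish expression with the exons intact, though their frequency is unknown.

1. In weeks 1 to 3, confirm that staining disappears in homozygous deficiency embryos. Cross lines to the deficiency in batches of about 50, keeping any giving few or no nonbalancer offspring. If homozygotes are viable, test them directly.
2. In weeks 3 to 5, stain nonbalancer animals alongside positive and null controls, using widefield fluorescence to spare the confocal. Keep lines with reproducibly reduced signal, whatever their PCR result.
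3. In weeks 5 to 7, confirm candidates over the deficiency, map with stepped primers and sequence the breakpoints. If none appear, sequence the whole locus, including introns, against the parental chromosome.
4. By week 8, keep four to six candidates from different dysgenic parents, plus a sequenced precise excision with normal protein as the control.

If the antibody is unreliable or too scarce, start with PCR, accepting some missed alleles. Make single-fly preps of excision/deficiency animals in 96-well plates. Multiplex the nearest essential exon or promoter with an unlinked control, and include parental and wild-type DNA. Loss of the target alone identifies a candidate. Add an amplicon on the insertion's other side to flag deletions heading towards neighbours. Use qPCR copy number for lethal candidates, or genotype their larvae.

Most excision deletions extend under a couple of kilobases, so if the insertion lies deep in an intron, CRISPR deletion of a shared coding exon is the better investment.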